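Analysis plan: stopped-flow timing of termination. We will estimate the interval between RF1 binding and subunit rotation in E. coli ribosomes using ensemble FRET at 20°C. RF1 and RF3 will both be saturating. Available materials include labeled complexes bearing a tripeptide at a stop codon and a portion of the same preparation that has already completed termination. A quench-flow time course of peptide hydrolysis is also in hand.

The primary estimate will come from peptide-bearing complexes, followed for several minutes after mixing. Newly terminating ribosomes undergo slow, RF3-independent activation before rotating, so we anticipate a wait near 30 s. Previously terminated ribosomes skip activation, and adding the subsecond release time to their rotation time could fall short tenfold. They will serve only as a rebinding control. We will fit the two samples separately and use the hydrolysis curve to exclude slow chemistry. The cell will be thermostatted closely, since activation shortens to under a second at 30°C.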